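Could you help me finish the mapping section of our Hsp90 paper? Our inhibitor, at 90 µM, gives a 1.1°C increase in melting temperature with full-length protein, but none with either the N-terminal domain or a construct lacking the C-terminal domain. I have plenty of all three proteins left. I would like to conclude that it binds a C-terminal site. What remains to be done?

Hold that conclusion, because weak detergent binding can create the same small, domain-dependent increase.

1. Repeat the melts on all three proteins with 90 µM CHAPS beside inhibitor and vehicle, matching DMSO. Similar patterns would leave the site unestablished.

2. Note how much CHAPS raises or lowers each melting temperature. Findings elsewhere conflict, so rely on your own baseline.

3. Titrate the inhibitor by surface plasmon resonance, including a known ligand, and check stoichiometry calorimetrically.

Claim a C-terminal site only if binding saturates at a reasonable ratio and the truncations agree.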